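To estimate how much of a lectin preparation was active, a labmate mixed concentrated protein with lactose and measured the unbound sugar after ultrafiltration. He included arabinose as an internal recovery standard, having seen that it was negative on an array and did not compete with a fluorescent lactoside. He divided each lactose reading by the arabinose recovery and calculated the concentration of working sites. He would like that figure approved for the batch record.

Approval should wait, because the calculation assumes that arabinose stays unbound. Neither screen could detect a separate pocket needing a free anomeric hydroxyl, since tethering blocks entry and binding there displaces no lactoside. If the protein retains arabinose, the correction inflates free lactose and undercounts active sites. He should measure arabinose binding directly by titration calorimetry, with dilution blanks, lactose as a positive control and a second temperature for flat traces. If appreciable arabinose would be bound at his protein concentration, he needs another standard, checked the same way.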